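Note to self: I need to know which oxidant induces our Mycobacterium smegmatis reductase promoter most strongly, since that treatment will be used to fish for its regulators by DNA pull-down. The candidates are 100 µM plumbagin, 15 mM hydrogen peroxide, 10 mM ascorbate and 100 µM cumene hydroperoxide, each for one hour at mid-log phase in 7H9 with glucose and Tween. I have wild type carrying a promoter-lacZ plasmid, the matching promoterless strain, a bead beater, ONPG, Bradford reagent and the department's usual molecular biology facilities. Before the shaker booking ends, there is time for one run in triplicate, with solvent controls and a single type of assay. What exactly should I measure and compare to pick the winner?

The pull-down needs the condition that most strongly changes transcription from this promoter. Your reporter offers a convenient readout, but ONPG hydrolysis lies several steps downstream. The cells must translate the message and keep the enzyme active while the oxidant is present.

Now consider the treatments. Peroxide at 15 mM is a heavy dose that could stall translation and damage proteins during your single hour. Plumbagin cycles electrons, cumene hydroperoxide is an organic peroxide, and ascorbate can drive iron-dependent radical chemistry. There is no reason to expect them to impair enzyme production equally. A strong inducer could therefore give little active beta-galactosidase and lose to a gentler treatment.

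Would your controls expose that? The promoterless strain measures background, and the solvent controls measure basal expression. Neither tells you whether stressed cells can turn new message into working enzyme. Bradford normalization mostly counts protein made before treatment, so it cannot repair the problem either. With only one run, you could obtain tight triplicates and still choose wrongly.

Measuring RNA avoids that dependence, and your bead beater and ordinary departmental equipment should suffice. Oxidants can also alter message stability, and one hour could miss an early peak. However, the transcript is closer to the event you care about, and one hour is the treatment you intend to use. Plasmid copy number drops out if you measure the chromosomal gene, provided your primers lie outside the cloned fragment. Solvent effects are covered by the matched controls.

I would use RT-qPCR for the native reductase transcript in three independent cultures of your reporter-carrying wild type, splitting each among the four oxidants and their solvent controls. Stabilize the RNA immediately at one hour, normalize to sigA, and choose the largest mean fold increase over the matching solvent, comparing replicates on the log scale. Include reactions without reverse transcriptase after DNase treatment, and check that sigA stays reasonably steady at equal RNA input, since a falling reference would imitate induction. I am fairly confident that this will rank the treatments more faithfully than ONPG, although distortion of the reporter remains a risk and not a demonstrated fact.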